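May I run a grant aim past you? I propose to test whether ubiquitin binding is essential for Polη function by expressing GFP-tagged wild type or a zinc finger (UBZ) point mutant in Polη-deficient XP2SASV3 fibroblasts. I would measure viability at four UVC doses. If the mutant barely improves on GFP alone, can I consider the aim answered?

Low survival reflects the mutant protein's overall behavior, which can include poor accumulation on chromatin, for reasons still unresolved. A nuclear-targeted truncation lacking the UBZ can rescue these cells much better, so your result would leave the aim open.

Budget for residues 1–511 with an artificial C-terminal nuclear localization signal. Equalize expression and targeting, then measure survival and fractionate chromatin for every line. Rescue by the truncation could reflect a bypass, so if it alone succeeds, claim a construct-dependent requirement and propose a second substitution.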